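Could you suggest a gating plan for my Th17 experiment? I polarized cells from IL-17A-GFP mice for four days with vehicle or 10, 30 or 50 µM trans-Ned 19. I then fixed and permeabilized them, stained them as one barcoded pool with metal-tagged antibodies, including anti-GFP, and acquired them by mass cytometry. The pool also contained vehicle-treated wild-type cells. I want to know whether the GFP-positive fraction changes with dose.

Mass cytometry data arise when each cell is vaporized and ionized, and the metal tags on its bound antibodies are counted by mass. Your GFP values are therefore ion counts from the anti-GFP antibody.

That settles the choice of gate. In fluorescence cytometry, trans-Ned 19 can contribute light to the GFP detector even with the UV laser off, which calls for GFP-negative cells and a separate cutoff at every concentration. Your instrument measures no fluorescence, so you can use one common gate as usual.

1. Normalize and debarcode the data with your standard workflow.
2. Select intact, live, single CD4+ cells.
3. Set the anti-GFP cutoff on the vehicle-treated wild-type cells, for example at their 99.5th percentile.
4. Apply that cutoff to every reporter sample in the pool.
5. Compare each dose with vehicle, treating the mouse as the biological replicate.

Report any proliferation measurements beside the percentages, since your highest dose can slow T cell division. You need no additional cultures to correct for compound fluorescence.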